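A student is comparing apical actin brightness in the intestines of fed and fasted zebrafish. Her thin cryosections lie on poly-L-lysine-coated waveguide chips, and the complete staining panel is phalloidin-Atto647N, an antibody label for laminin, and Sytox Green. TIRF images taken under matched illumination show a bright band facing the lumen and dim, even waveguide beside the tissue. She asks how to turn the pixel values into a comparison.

Start with what a pixel collects. Its intensity is I = kA + b, where A is the labeled actin within roughly 150 nm of the chip, k describes excitation and detection, and b is background.

An extra term would be needed if the section had received both phalloidin and CellMask. That combination can deposit bright spots of actin label on the waveguide, and it calls for staining separate sections. Her panel contains no membrane dye, however, and phalloidin works cleanly alongside antibodies and nuclear stains. Atto647N by itself gives no reason to expect those deposits. She can therefore analyze her present images in the ordinary way.

Where there is no tissue, A is zero, so the mean of nearby bare waveguide estimates b. She should outline the apical band by a consistent rule, confirm that it is unsaturated, and subtract b from its mean intensity. The remainder is kA. With k comparable across images, ratios of these values estimate ratios of labeled actin. She then averages sections within each fish and compares the groups, using fish as replicates.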